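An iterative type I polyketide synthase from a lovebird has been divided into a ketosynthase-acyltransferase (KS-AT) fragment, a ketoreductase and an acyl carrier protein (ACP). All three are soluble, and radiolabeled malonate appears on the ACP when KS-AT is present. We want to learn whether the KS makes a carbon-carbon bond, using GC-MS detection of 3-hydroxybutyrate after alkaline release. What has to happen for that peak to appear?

Product requires carrier loading, KS priming, productive KS-ACP contact and reduction. The label establishes only loading. Contact normally benefits from a tether, so cutting it could leave an active KS without product. Type II carriers evolved to work untethered and might succeed where adjusting linkers or conditions fails, although this explanation is unproven.

Therefore, run *E. coli* holo-ACP beside the native carrier in the first assay, matching holo concentrations and verifying loading and priming. KS-dependent product with either establishes competence. If neither works, suspect the KS fragment too, and try the intact synthase.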